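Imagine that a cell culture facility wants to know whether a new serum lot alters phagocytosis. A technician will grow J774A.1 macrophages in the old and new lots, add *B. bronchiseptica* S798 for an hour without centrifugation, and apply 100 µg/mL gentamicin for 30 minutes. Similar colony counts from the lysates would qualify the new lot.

**What must come first?** Test killing without cells. Give the entire inoculum 0, 0.1, 0.3 or 1 mg/mL gentamicin in each medium for 30 minutes, wash, and plate it all. Untreated samples must grow.

**Why question the planned dose?** Complete killing this quickly may take tenfold more, although support for that is thin. With recovery around 0.01%, even rare extracellular survivors can make different lots look alike.

**When can the lots be compared?** Proceed at the lowest dose leaving no colonies in either medium, once lactate dehydrogenase release near uninfected values confirms intact macrophages.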